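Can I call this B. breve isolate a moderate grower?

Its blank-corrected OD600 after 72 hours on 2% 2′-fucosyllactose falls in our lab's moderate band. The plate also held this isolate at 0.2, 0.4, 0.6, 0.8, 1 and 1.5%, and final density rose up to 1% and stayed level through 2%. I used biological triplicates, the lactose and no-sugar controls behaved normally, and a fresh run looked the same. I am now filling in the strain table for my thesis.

Yes, call it moderate. A grade taken at 2% misleads when biomass peaks at a lower sugar concentration and then falls, which is why lower concentrations normally need checking. Your wells already cover that range, and the yield holds steady from 1% to 2% in both runs. The 2% value therefore represents this isolate's best yield over the range tested in your medium.

Apply your usual cutoff and give the mean OD, its spread, the medium, the incubation time and the concentration. Mention the plateau in a footnote. You need no further cultures for this grade.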